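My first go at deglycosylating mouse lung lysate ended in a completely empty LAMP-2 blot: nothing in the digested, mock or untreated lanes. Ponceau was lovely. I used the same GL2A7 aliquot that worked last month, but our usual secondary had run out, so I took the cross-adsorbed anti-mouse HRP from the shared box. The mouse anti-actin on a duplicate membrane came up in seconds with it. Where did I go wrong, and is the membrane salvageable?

The secondary is almost certainly the problem. GL2A7 is a rat monoclonal against mouse LAMP-2, so it needs anti-rat HRP. A cross-adsorbed anti-mouse will barely recognise it, especially if adsorbed against rat IgG. Your actin worked because that primary was made in mouse.

The membrane should be salvageable without stripping:

- Wash it three times for 5 minutes in TBST. If it is PVDF and has dried, rewet it in methanol first.
- Reblock for 30 minutes in 5% milk.
- If it has stayed wet and cold for only a day or two, go straight to the secondary. Otherwise, repeat GL2A7 overnight at 4°C at your usual dilution.
- Incubate with anti-rat IgG HRP at about 1:5,000 for an hour, without azide, then wash and develop.

Expect a broad band around 100 to 120 kDa in the untreated and mock lanes. The digested lane may well stay empty, because GL2A7 can stop recognising LAMP-2 after PNGase F. This varies between labs, so check for the core at roughly 40 to 50 kDa.

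If the whole blot stays blank, spot 1 µl of GL2A7 on nitrocellulose, block, and probe with the new secondary. A strong spot confirms detection works, so reprobe with fresh primary, ideally alongside last month's lysate. If only the digested lane is empty, load the digest without any cleanup and try a cytoplasmic tail antibody validated on deglycosylated LAMP-2. A core band with that antibody confirms the protein is still there. So far, nothing suggests your digestion went wrong.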